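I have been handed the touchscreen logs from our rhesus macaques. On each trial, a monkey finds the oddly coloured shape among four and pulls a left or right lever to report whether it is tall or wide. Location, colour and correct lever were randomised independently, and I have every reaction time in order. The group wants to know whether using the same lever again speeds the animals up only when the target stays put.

My first thought is to pair consecutive trials, but that could overstate the tie to location. In people, a response can give no benefit elsewhere on the next trial, yet help there later. The evidence is thin, so I must check it in monkeys.

I need lags one to eight, coded before I drop errors. R_k will be +0.5 for a lever match k trials back and −0.5 otherwise. One mixed regression, with effects varying by animal, will include each lag's R_k, what then occupied the current target's location (target, distractor or nothing), their interaction and colour repetition.

I will test the different-position benefit at lag one, its average over lags two to five, and their difference. Both estimates must exclude a meaningful benefit before I call priming strictly local.

Then I will replace the response terms with H = Σ R_k × λ^(k−1) × g(d_k), where λ is retention and d_k is the distance between targets. For each animal, I will compare g = 1, same-position-only and exp(−d/σ) by AIC, then check held-out blocks and predicted lag profiles.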